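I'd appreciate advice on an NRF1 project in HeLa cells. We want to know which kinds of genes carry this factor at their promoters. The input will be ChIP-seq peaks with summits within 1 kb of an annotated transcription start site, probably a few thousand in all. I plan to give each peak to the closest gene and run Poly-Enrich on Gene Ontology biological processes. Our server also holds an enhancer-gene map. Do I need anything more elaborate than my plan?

Your plan is the right one for these peaks.

Extra care is needed when an enrichment analysis of human transcription factor binding includes distal peaks, those more than 5 kb from a start site. People often run them through an enhancer map and discard whatever has no link. Yet the map is significantly better than closest-gene assignment only when those unlinked peaks are sent to the closest gene.

Every summit in your input lies within 1 kb of a start site, and your question is about promoters. You have no distal peaks to link or to lose. Even a pipeline built around the map would give your peaks to their closest genes.

You can proceed in the ordinary way.

1. Call peaks against a matched input control, keep those that reproduce between replicates, and remove blacklisted regions.
2. Confirm that the peaks and gene annotation use the same genome build, and then apply your 1 kb criterion.
3. Assign each summit to the gene with the closest start site. Note any peaks between closely spaced, divergently transcribed genes, because position alone may not tell you which gene is affected.
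4. Run Poly-Enrich with its 1 kb promoter locus definition, so that the regions it models match the way you selected peaks. Choose the biological process branch and fix your gene set size limits beforehand.
5. Control the false discovery rate, and look at the genes behind the leading terms. Related terms often share most of their genes and should be described together.
6. Report the results as processes associated with NRF1 promoter binding. Binding alone does not show that a gene's expression depends on the factor.

Leave the enhancer map out of this project and run the closest-gene analysis as you proposed.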